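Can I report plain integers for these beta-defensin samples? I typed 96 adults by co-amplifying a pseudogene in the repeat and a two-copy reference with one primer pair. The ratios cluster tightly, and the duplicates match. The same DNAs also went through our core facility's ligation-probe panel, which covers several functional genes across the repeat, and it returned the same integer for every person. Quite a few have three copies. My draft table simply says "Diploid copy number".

A ratio from one primer pair counts the copies that those primers can amplify. If a variant disrupts a binding site, as happens more readily in pseudogenes, one copy can vanish from the signal. The result is then one too low despite perfect clustering and matching duplicates. That is why a call supported only by that assay needs to be described as an estimate.

Your calls have more support than that. The facility measured several other sites in functional genes and obtained the same number for everyone. Those probes do not depend on your pseudogene primer sites. If your primers had missed a copy in someone, the panel would have read one higher for that person, and it never did.

So keep your heading and report the integers, with three meaning three. In the methods, describe both assays and their calibration, and state that the calls agreed in all samples. There is no reason to clone the primer sites, add a warning about undercounting, or run further assays on these DNAs.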